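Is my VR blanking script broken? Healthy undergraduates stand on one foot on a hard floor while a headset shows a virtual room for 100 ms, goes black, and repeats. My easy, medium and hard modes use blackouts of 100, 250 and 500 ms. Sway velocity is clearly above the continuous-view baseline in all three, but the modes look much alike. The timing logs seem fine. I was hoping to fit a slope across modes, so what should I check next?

Your script is probably fine. For each mode, work out blackout / cycle length and cycles per second. You get 50%, 71% and 83% blanking at 5, 2.9 and 1.7 Hz. Longer blackouts also mean slower flashing, so your slope would mix two effects. With strobe goggles, healthy one-leg sway generally flattens by around 50% occlusion, and your headset may be doing likewise. Analyze mode as an unordered factor. If you need graded difficulty, vary the blanked share at a fixed frequency, or dim the scene steadily, and confirm in a pilot that sway actually rises.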